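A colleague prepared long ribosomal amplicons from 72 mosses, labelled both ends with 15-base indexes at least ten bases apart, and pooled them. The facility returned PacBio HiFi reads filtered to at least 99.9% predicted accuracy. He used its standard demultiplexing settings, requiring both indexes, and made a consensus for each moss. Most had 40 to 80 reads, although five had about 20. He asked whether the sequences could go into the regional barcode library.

I would be cautious if these were Nanopore reads with 12–22% error. At that noise level, generous index matching can blend specimens and spoil their consensuses. The remedy is to allow only two edits and sequence until each specimen has at least 30 reads, preferably 100 or more.

His reads have about one error per thousand bases or fewer. Nearly every 15-base index will be read perfectly, so standard settings recover them without reaching for doubtful matches. Miscalls are very unlikely to turn one well-separated index into another. The depth targets for noisy reads do not carry over either, because 20 concordant HiFi reads are ample for calling a specimen's dominant sequence.

His routine analysis is appropriate, including for the five smaller samples. He should finish with the normal checks that each sequence has the expected length, is supported by its reads, and belongs to a moss rather than an associated fungus or alga. He can then submit the sequences without changing the demultiplexing or buying another run.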